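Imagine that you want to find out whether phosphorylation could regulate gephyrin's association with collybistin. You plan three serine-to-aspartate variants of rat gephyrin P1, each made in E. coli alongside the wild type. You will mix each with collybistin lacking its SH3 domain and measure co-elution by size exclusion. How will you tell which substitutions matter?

Co-elution arises when a complex survives the column, and here that depends on which gephyrin you pooled. Without lipid, even wild-type trimers show no complex, so your comparison would have no positive control. The higher oligomers, which you might mistake for aggregate, do assemble. Folch brain lipids in dodecyl maltoside let trimers assemble too, and oligomers with lipids yield the most. So keep both pools from every construct, and test each with equimolar collybistin, with and without equimolar lipid. Call a variant defective only where the matching wild-type pool forms the complex.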